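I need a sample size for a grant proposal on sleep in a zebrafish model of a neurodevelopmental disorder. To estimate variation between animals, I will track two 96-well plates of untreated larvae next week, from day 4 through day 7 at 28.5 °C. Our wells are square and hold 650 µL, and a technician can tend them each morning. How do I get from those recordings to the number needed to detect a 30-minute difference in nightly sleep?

Your variance estimate will depend on how the wells are kept, so settle that first. Morning top-ups leave a daily salt cycle: losing a fraction f of the water multiplies concentration by 1/(1 − f), and refilling suddenly reverses it. That could explain why behavior is reportedly weaker in open plates, though the cause has not been tested.

Use sealed plates for both the pilot and the main experiment. Oxygen is a natural worry, but larvae tolerate this over days 4 to 7. Bring the medium to rim level, wipe the rims dry, and press optical qPCR film around each well. Tune detection with the film in place under day and night lighting. Your technician should monitor temperature and tracking without opening the box.

Inspect at the start and finish, and drop wells with bubbles or leaks. Bubble artifacts could otherwise pass for biological variation.

From the remaining larvae, calculate the standard deviation s of nightly sleep in minutes. For 80% power at two-sided 5% significance, you need about 16 × (s/30)² larvae per group. Divide by the fraction of usable wells to get the number to load.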